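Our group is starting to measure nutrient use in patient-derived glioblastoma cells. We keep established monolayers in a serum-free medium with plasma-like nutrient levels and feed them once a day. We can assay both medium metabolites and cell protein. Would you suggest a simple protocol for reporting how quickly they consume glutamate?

The first instinct is to assay day-old medium, but that may only reveal how much you supplied. The roughly 100 µM glutamate can vanish within 3 hours, leaving almost none for the next 21.

Because labs differ on this, check your cultures at 0, 0.5, 1, 2, 3, 6 and 24 hours after feeding. Subtract changes in cell-free wells and use only the initial straight decline. Multiplying that slope in µM per hour by mL of medium, then dividing by mg of protein, gives uptake in nmol per hour per mg.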